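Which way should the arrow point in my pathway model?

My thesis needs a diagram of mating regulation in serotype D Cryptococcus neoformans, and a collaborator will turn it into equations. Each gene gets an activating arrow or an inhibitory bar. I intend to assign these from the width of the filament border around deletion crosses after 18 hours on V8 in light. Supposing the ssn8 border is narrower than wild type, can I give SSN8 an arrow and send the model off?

Assign each sign from early filament onset together with the interior of a diluted spread. In your system, crosses without Ssn8 filament roughly 8 hours sooner than wild type but have the weaker border at 18 hours. Ssn8 is a repressor, so your rule would put the wrong sign into every equation that uses it.

Mix the partners equally and spot some on V8. Dilute the remainder to give sparse cells, apply it to one side of a V8-coated slide, and tilt. Include wild-type and reconstituted crosses and each parent alone. Keep everything at 26°C in light and score at 8–9, 18 and 44 hours, photographing interiors at 100–200×. Credit mating only with filaments beyond what the parents produce separately.

Labs differ in their results, so compare spots with spreads for your own strains. Your other deletions could show the same reversal, and normal onset alone does not exclude a repressor. For ssn8, expect onset and interiors to favor the mutant against the border measurement, and on that result send your collaborator an inhibitory bar.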